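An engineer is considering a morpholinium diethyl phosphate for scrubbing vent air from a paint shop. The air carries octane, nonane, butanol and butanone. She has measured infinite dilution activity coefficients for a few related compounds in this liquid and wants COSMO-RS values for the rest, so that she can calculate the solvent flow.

At high dilution, partial pressure is p = xγ∞p_sat, so the minimum solvent flow scales with γ∞.

Since ln γ∞ is an excess chemical potential divided by RT, an energy error δ multiplies γ∞ by exp(δ/RT). Related solutes have similar interactions, so each family shares a bias. Better quantum chemistry shifts δ without reliably shrinking it, probably because the interaction model limits accuracy.

The level must therefore be chosen by family, with the cheapest included. For octane and nonane, start with BP-SVP-AM1, which tends to come closest while running low. BP-TZVP runs lower still, and BP-TZVPD-FINE could inflate the flow about tenfold. For butanol and butanone, start with FINE, which also suits ethers.

Laboratories disagree on this ordering, so test it on the measured compounds:

1. Run all three levels, generating solutes and ions to match each parametrization.
2. Halve separate-ion values unless already converted.
3. Calculate e = ln(predicted/measured), which estimates δ/RT.
4. Choose the smallest √mean(e²) within each family.

Finally, check that the scrubber tolerates a remaining twofold error.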